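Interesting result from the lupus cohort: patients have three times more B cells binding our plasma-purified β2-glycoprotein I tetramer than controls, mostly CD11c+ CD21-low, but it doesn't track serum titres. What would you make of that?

I'd suspect polyreactive or nonspecific binding by an expanded subset before concluding that these cells are β2GPI-specific. CD11c+ CD21-low cells are commonly increased in lupus, so first compare the percentage binding within that subset between groups. If it's similar, subset expansion may explain the whole difference.

The plasma-derived probe is my next concern. Traces of IgG or phospholipid could recruit rheumatoid factor B cells or bind other receptors, and these cells express abundant Fc receptors, including FcRL5. β2GPI also binds phosphatidylserine on dying cells, and patient antibody carried on the cell surface could capture it.

Genuine specificity remains possible, because serum antibody comes from plasma cells and needn't track circulating B cells. Check titres by isotype, and see whether frequency follows disease activity instead.

The quickest test is to restain a few high patients and controls with plasma-derived and recombinant β2GPI, each in two colours. Wash well, and include Fc block, a viability dye, annexin V and an irrelevant tetramer. Add a tube with a 50- to 100-fold excess of unlabelled recombinant protein left in during staining. Binding only to the plasma preparation suggests contamination or a conformational difference, so check it for IgG and verify both probes on beads coated with an anti-domain I antibody.

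If binding survives those controls, express antibodies from sorted cells and test them against β2GPI and unrelated antigens.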